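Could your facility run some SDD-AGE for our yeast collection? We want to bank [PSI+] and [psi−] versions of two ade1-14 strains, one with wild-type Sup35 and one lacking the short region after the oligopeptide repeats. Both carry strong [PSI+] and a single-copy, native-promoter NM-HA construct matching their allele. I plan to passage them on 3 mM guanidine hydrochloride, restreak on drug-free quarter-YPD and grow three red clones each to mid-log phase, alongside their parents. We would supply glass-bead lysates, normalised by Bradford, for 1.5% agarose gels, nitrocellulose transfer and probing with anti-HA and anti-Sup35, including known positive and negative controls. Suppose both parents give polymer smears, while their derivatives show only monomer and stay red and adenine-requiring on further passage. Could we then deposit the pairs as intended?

What could make a clone look cured while it still carries [PSI+]? Guanidine inhibits Hsp104, so prion seeds stop multiplying and are diluted as the cells divide. Incomplete curing could let the prion rebound, but we are restreaking without drug and checking further passages. That gives surviving seeds time to reveal themselves as white or pink colonies and growth without adenine.

The deletion deserves a closer look, because changing Sup35 could alter polymer stability or antibody recognition. If mutant polymers dissolved in SDS, a monomer-only lane would tell us little. However, we are supposing that the mutant parent gives a smear under the same conditions, so its polymers demonstrably survive and are detected. Seeing monomer in the derivatives also shows that their protein was extracted and transferred, making a failed blot an unlikely explanation.

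Could NM-HA mislead us? Excess prion domain can induce new prions, but a single copy under the native promoter makes that unlikely. Each construct matches its resident allele, so we are not introducing a sequence barrier. The tagged fragment might conceivably behave differently from full-length Sup35, but colour and adenine requirement independently report on the full-length protein. Conversely, a new adenine-pathway mutation could confuse the growth test, yet would not explain the disappearance of polymers.

Guanidine can also remove other Hsp104-dependent prions, including [PIN+] if the parents carry it. That would matter for experiments on fresh prion induction, but [PIN+] is not needed to maintain [PSI+], and its loss would not invalidate a [psi−] label. Respiratory mutants are another possible by-product, although they generally form small, poorly pigmented colonies, so choosing stably red clones works against them.

Given the results you describe, I would go ahead and deposit the pairs as planned. The biochemical and inherited phenotypes would agree, with each parent showing that the assay works for its own allele. I am confident that the remaining risk of banking a hidden [PSI+] clone as [psi−] is small.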